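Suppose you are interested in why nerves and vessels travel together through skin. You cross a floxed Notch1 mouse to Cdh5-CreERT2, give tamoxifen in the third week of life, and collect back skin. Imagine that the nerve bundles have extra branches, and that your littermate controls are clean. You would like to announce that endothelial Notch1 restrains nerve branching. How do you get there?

Begin by asking where else you deleted it. Nerve bundles wear a sleeve called the perineurium, whose cells express VE-cadherin. They make less than endothelium does, but the promoter is active enough for your driver to work. And taking a receptor away from that sleeve can change how the nerve branches. You have two suspects, and Cre-negative or Cre-only mice clear neither.

So look at a sensitive reporter, using your own dose and age of induction. Cut thick sections, stain CD31 and neurofilament, and step through the confocal planes. A labeled tube with no CD31, holding axons and S100β-positive Schwann cells, is perineurium. Don't let its shape or its VE-cadherin persuade you otherwise. Choose thick bundles, since nearly all have this sleeve and the finest rarely do.

Next, ask whether the sleeve expresses Notch1 and loses it. Sort by reporter, because sorting by CD31 sends your suspect into the waste. Look for Krt19, Slc2a1, Itgb4 and Perp, with Pecam1 absent. Software may cast these cells as endothelial progenitors, but they do not supply vessels in normal skin. If they and any labeled Schwann or mural cells lack the receptor to begin with, or keep it, your worry fades.

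Now for the step that counts most: change the driver. Krt19-CreERT hits perineurium and misses skin vessels. It hits sparsely, so count branch points per labeled nerve structure, with the reporter in your controls as well. Match hair cycle stages, because innervation changes with them, and inspect follicle form and cycling, because follicles recombine too.

If the extra branches return, you have support for the perineurium. If they don't, you may simply have deleted too little. The evidence here is narrow, so Notch1 needs its own test. For your announcement, you need an endothelial driver proven to leave the sleeve untouched. Until then, say that Notch1 is required in Cdh5-expressing cells, and that you cannot yet tell endothelium from perineurium.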